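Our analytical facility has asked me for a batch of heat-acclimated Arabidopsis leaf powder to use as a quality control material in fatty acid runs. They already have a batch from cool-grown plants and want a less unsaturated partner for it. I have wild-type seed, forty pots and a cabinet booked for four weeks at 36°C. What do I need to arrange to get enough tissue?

Getting tissue means keeping the rosettes growing, and above roughly 32°C that takes humid air. I will set at least 80% relative humidity for the entire booking and confirm it with a logger at leaf level once the cabinet is hot. Topping up the trays at the usual 60% could leave me with stunted or dead seedlings, probably because evaporation would outrun root uptake. I might then wrongly decide that 36°C is impossible. As 80% is only a rule from limited practice, I will check that a few pots keep making leaves first.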